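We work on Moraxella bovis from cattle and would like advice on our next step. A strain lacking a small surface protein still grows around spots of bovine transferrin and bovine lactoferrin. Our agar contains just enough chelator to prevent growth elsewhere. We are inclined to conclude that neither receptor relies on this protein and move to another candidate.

Keep this candidate until you know that those patches require the receptors. Chelation that clears the background may still let other transporters feed cells at a protein spot, hiding an essential gene.

Titrate the chelator using wild type and a known receptor-null strain for each bovine protein. Find separate ranges where the null cannot grow but wild type grows vigorously, since thresholds from other species may not transfer. Then assay your mutant beside the nulls at both limits of each range. Failure only at the upper limit suggests a supporting role.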